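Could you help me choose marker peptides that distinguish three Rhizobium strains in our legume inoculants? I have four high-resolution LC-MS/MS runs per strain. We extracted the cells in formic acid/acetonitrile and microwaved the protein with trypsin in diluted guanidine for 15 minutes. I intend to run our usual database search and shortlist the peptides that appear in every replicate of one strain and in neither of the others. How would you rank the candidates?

Digests this short and hot can consist mainly of long peptides with several uncut tryptic sites. A usual search allowing two missed cleavages never scores many of them, so your shortlist could rest on under half the identifiable peptides. A sequence might also seem absent from one strain because it sits inside a longer, excluded peptide.

Before ranking anything, calculate M = z × (m/z − 1.0073) for every fragmented precursor, matched or unmatched. Plot these and look for a substantial population beyond 3,000 Da.

Search with five missed cleavages, a ceiling near 6,000 Da, and length and charge ranges covering your precursors. I would expect two to three times as many peptides, although the evidence is narrow. Check on one run per strain by varying only the limit, from two upward, at 1% false discovery rate. Use the lowest value near the plateau throughout, and verify that the additions contain extra uncut sites and clearly outscore decoys.

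Then rank candidates by sequence uniqueness across the three genomes, reproducibility and signal. Recheck partly cleaved markers whenever the digestion changes.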